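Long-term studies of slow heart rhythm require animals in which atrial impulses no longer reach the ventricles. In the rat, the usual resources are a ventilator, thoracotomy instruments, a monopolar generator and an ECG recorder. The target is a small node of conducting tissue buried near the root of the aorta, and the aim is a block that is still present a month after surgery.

Place a polished, round-ended 0.8 mm wire against the heart without piercing it. Although a buried target invites a needle, hot needles cling to the myocardium and leave tears that are frequently fatal. Width matters too, as a 2 mm blunt end kills most rats through aortic contact.

Approach between the right third and fourth ribs of the anesthetized animal and displace the auricle with a cotton swab. The contact point lies between the aortic root and the neighboring fat pad. Staying off the aorta, deliver 20 W of coagulation current for 5 seconds. One repeat is allowed if atrioventricular dissociation is absent a minute later. Supervise the first two hours closely. Verify block with five-minute tracings at one, two and four weeks, and fibrosis with trichrome staining against unpowered shams.

The evidence is limited, chiefly concerns males near 200 g, and is inconsistent across laboratories. Try the technique on a few animals first, scoring persistent block against every rat that underwent surgery.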